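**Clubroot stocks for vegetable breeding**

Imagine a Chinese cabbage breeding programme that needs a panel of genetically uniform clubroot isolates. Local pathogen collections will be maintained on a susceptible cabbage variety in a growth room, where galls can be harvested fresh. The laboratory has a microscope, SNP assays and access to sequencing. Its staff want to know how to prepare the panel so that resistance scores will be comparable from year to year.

Most workers would begin by placing one resting spore on each seedling. Such inoculations can fail most of the time, and even the successes can be mixed. A larger starting unit is available. In fresh, chamber-grown canola galls of Alberta strains, all the spores from one washed host cell establish in roughly nine attempts out of ten. The isolate usually has about 1% mixed SNP calls or less, even when the parent exceeds 90%. One genotype probably predominates within each cell. Cabbage galls may behave similarly.

Begin with a comparison. Collect galls with mature spores and no decay, about five weeks after inoculation, and retain tissue for parental DNA. Choose one that shows both alleles at two or more markers.

One way to free the cells is to incubate chopped tissue in 4 mL of protoplast buffer containing 1% cellulase and 0.5% pectolyase. Keep it dark for 90 minutes at 22–23°C, shaking at 40 rpm. Select unbroken, individual cells packed with spores, and transfer each through clean water drops until the microscope shows no free spores. Release the contents by vortexing with 40 small beads in 100 µL of water for 12 minutes at low speed. Apply this to a pot of three susceptible seedlings that are six days old.

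Prepare about ten pots in this way, ten with a matching count of bulk spores, and ten with single spores. After five weeks, count the infected pots and genotype their galls. If the bulk treatment is equally uniform, simple dilution may serve.

Screen every candidate at the parent's mixed markers. For confirmation, sequence purified spores to about 40×, retain mixed calls during filtering, and accept about 1% or less among called SNPs. Re-isolate anything that fails, and keep several isolates per gall, since their races can differ. Build the cabbage panel from washed cells if they establish well and pass these checks.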